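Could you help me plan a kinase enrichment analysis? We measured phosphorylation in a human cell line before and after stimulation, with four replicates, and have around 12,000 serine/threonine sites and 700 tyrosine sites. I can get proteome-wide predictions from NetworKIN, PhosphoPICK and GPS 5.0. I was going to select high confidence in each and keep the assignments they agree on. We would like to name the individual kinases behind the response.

Choose each cutoff by how well it separates kinases. High stringency often helps, but GPS 5.0 tyrosine substrate sets become more similar as you tighten, so even distantly related kinases can appear enriched on the same evidence. Skip the consensus filter too, because these tools agree poorly even about a single kinase.

1. Collect unfiltered scores against the same reference proteome and keep known phosphosites. Split them by predictor and kinase class, giving six analyses.

2. Apply each tool's three stringencies. In GPS, the false-positive rates are 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. "High" is not equivalent across tools.

3. Calculate pairwise Jaccard indices by dividing sites in both sets by sites in either. Tally the kinases with any partner at about 0.5 or above. This tally matters most. For reference, independent sets covering fractions p and q give approximately pq/(p + q − pq).

4. Plot those partnerships as a network coloured by family. Expect close paralogs to cluster in NetworKIN, and links across families among GPS tyrosine kinases.

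5. At high stringency, count the kinases assigned to each site. Group sites by number of database listings and run Kolmogorov-Smirnov tests between adjacent groups. An upward trend suggests that well-studied sites attract the best scores. This might explain the GPS behaviour, but it is unsettled, since PhosphoPICK has the bias without the reversal.

6. Wherever overlap grows, remove the most connected sites and repeat the calculation. A drop points to a shared core.

7. Adopt the cutoff with the smallest tally that retains enough sites. Begin at low for GPS tyrosine, medium or high for PhosphoPICK tyrosine, and high elsewhere. Watch coverage in NetworKIN, whose strict settings discard many phosphotyrosines.

Name kinases individually only where their sets separate, and report the others as groups. Separation alone does not show that the assignments are correct.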